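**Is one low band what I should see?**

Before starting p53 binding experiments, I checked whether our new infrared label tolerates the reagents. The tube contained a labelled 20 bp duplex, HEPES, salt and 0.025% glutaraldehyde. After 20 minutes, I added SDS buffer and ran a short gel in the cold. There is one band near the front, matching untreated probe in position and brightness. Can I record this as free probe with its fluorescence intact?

**Best answer:** Yes, that is the right reading. A short duplex can appear high on a cold SDS gel when it was bound to an oligomeric protein such as p53 during mild fixation. It then travels with the tetramer and larger assemblies. Your tube contained no protein, so there was nothing to carry it there, and glutaraldehyde itself reacts poorly with duplex DNA.

Compare background-subtracted intensities at equal loading, check that neither band is saturated, and record that the treatment caused no detectable change in mobility or fluorescence.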